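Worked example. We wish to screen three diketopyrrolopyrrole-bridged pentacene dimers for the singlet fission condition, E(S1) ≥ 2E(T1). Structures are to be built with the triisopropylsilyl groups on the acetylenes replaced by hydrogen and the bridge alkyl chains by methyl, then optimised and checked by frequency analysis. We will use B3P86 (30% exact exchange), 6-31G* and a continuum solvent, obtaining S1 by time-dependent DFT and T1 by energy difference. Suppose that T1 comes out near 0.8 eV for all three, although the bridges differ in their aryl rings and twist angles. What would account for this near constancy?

A triplet energy depends mainly on where the two unpaired electrons reside. Each dimer offers two ethynylpentacene units and a diketopyrrolopyrrole bridge. Pentacene has an unusually low triplet, roughly 0.8 to 0.9 eV, because its frontier orbitals overlap strongly and give a large exchange splitting. Aryl diketopyrrolopyrrole triplets generally lie higher, at roughly 1.0 to 1.2 eV. The lowest triplet should therefore settle on a pentacene, and relaxation of the bond lengths in that unit will help confine it there. Changing the bridge's rings or twist then alters only the edge of the region that it occupies.

Could trimming the substituents have produced the constancy? The ethynyl groups, which extend the pentacene conjugation, are retained. Replacing silyl with hydrogen may shift excitation energies by roughly a tenth of an electronvolt or less, but the same change is made in all three dimers, so it moves them together. The bridge alkyl chains lie outside the π system, and methyl preserves most of their electronic effect and local crowding. The models also still differ in their aryl rings and twist angles, so the variation of interest has survived. A small common shift would matter for a borderline value of E(S1) − 2E(T1), but it cannot explain why T1 ignores the bridge.

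In the calculated triplet, we should accordingly find the spin density concentrated on one pentacene, with little on the bridge. S1 can vary more, since it mixes more readily with bridge and charge-transfer excitations. With 2E(T1) near 1.6 eV throughout, the screen comes down to whether each S1 reaches that value.

T1 is nearly constant because it is essentially the same local excitation in all three molecules, a triplet on a single ethynylpentacene unit whose energy is only weakly affected by the bridge.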